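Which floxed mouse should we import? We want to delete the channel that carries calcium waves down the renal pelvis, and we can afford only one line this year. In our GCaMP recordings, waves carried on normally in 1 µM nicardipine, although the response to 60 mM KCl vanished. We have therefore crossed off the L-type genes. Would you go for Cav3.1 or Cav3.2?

Hold the order, because Cav1.3 still belongs on your shortlist. It is less sensitive to dihydropyridines than Cav1.2 and could keep working in nicardipine. Your potassium control proves that the drug was active, but depolarisation strengthens its block, so spontaneous waves are a different test. Isradipine at the same dose can wipe out visible waves in this tissue.

Before spending a year breeding, split fresh preparations among nicardipine, isradipine, TTA-A2 and vehicle, starting with three mice each as a pilot. Cover 1 nM to 10 µM in log steps, with ten minutes of exposure before each five-minute movie. Score how often waves occur and how far they get.

Should both dihydropyridines suppress waves at submicromolar doses, favour an L-type gene. Should only isradipine work, Cav1.3 and the T-type genes all remain candidates, because isradipine also inhibits T-type channels. A response to the T-type blocker TTA-A2 strengthens the case for a Cav3 line without excluding Cav1.3. Neither explanation has been directly established, so describe your cell-specific deletion as the test of a candidate.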